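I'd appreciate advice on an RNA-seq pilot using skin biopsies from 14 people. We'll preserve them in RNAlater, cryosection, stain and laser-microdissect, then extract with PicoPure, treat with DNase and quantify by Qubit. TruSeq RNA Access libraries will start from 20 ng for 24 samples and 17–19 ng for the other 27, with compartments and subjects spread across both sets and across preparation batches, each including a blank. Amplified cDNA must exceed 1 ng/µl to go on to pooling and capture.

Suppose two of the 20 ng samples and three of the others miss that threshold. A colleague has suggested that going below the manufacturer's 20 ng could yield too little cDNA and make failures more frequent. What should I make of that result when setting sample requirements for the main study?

Your failure rates would be 2 of 24, about 8%, and 3 of 27, about 11%. If the lower-input set failed at the same rate as the other, you would expect 2.25 failures, so the excess is less than one sample.

Your colleague's mechanism is reasonable, but 17–19 ng is only 5–15% below the recommendation, comparable to ordinary Qubit and pipetting error. If yield scales roughly with input, that shortfall would only sink libraries that would otherwise have reached about 1.05–1.2 ng/µl. Differences in RNA integrity between microdissected samples can move yield much further, so few failures are likely to turn on those last nanograms.

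I would also consider whether the sets differ in more than mass, since samples giving less RNA may be smaller or more degraded. You have spread compartments, subjects and batches across both, and any remaining quality difference would most likely count against the lower-input set. It is therefore unlikely to be hiding a penalty.

I would read this as no sign that 17–19 ng performs worse, although five failures cannot establish equivalence or exclude a moderate difference. For the main study, keep 20 ng as the target, accept samples down to 17 ng, and retain the 1 ng/µl threshold. Allow for roughly 10% failure, with spare sections in case it is nearer 20%, and check whether the five failures share a compartment or poor RNA integrity. The pilot gives you no reason to discard samples just short of 20 ng, but it does not test inputs below 17 ng.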